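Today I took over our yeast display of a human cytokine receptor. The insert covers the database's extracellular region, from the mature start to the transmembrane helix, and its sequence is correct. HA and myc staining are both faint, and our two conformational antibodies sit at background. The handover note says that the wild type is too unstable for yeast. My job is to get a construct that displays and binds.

I cannot blame the fold yet. Annotated ectodomains can include a hydrophobic membrane-proximal stretch that, like a leftover signal peptide, dims both tags and nearly abolishes conformational binding. I will look for one outside the predicted fold and delete it, sparing structural cysteines and epitopes. Across three inductions, I will divide each tag and antibody geometric mean by the trimmed version's. Ratios well below one implicate the stretch. This is known from just one protein, so I must measure it. If binding stays weak after trimming, I will pursue stabilizing mutations.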